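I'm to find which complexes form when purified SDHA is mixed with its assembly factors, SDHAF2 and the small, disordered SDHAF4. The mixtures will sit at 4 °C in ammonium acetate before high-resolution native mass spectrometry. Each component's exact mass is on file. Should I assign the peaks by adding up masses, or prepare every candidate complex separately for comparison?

I'd be inferring composition from one number. That goes wrong when the number blends several properties, because a light, sprawling object can then pass for a heavy, compact one.

These very proteins can do it on native gels. Complexes containing SDHAF4 can run near 150 kDa, far above their mass, while its self-oligomers join SDHA–SDHAF2 near 100 kDa. Labs disagree on those positions, so anyone using a gel should check with purified complexes and lone components.

But that confusion comes from reading mass off gel mobility, and my readout is a mass spectrometer. An extended protein may pick up more charges, yet its charge series still gives its true mass. Separate species won't have their masses added merely because they would travel together in acrylamide.

Arithmetic will do, then. I'll deconvolute the spectra and match the peaks to sums of the exact masses, counting copy numbers and cofactors as usual.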